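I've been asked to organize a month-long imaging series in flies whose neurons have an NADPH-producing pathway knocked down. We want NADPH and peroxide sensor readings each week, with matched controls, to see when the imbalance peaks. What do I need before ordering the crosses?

My weak spot is the final week. There are anecdotal signs that these sensors go dark in old knockdown neurons while controls fade less, so I could mistake dying fluorescence for a peak followed by recovery. I'll pilot month-old knockdown, control and sensorless brains at one setting, then oxidize them and reverse it. Each earlier age needs that check too, and I'll raise extra flies for a late lipid oxidation stain. If both genotypes clear background and respond, the schedule stands. Otherwise, I'll mark the failures unmeasurable and end imaging sooner.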